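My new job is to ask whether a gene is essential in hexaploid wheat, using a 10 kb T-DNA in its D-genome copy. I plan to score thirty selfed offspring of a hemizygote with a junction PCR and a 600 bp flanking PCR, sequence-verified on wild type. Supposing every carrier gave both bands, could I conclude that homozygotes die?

That would rest on a band's length proving its source, with related templates in the tube. Length can't separate two products that happen to share it, and I'd naturally see the one I expected. People mapping transcription starts meet this when polymerase slips past a planned stop, making RNA just long enough to suggest a start further upstream.

My alternative sources are the A and B copies. The intact D copy can outcompete them, so the wild-type read doesn't reassure me. With both D alleles too long to amplify, either could supply 600 bp. I might pronounce homozygotes dead while watering them.

So I couldn't conclude it yet. I'll sequence the flanking products from the two-band offspring and inspect positions that distinguish A, B and D. Reads from A or B in place of D would indicate living, probable homozygotes, which should lose the band with more discriminating primers.

If every read is D, the absence means something, since twelve carriers lack a homozygote by chance less than 1% of the time. Even then I should suspect an abnormal insertion, perhaps with a deletion or rearrangement. I'll try amplifying both junctions and get an independent insertion before blaming the gene.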